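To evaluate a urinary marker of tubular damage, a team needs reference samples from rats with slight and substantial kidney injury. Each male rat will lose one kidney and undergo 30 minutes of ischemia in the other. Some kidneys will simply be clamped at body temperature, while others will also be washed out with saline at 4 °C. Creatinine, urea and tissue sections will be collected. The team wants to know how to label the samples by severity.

**1. What is the natural first labeling, and why might it fail?**

Most people would label the chilled kidneys "slight" and the warm ones "substantial". That may be backwards. Half an hour of warm clamping causes mild injury that largely resolves by day 5, while cold saline washout can cause deeper, longer damage. A good marker would then appear to run the wrong way.

**2. How could the team make a washout gentler?**

It should use a preservation solution, such as histidine-tryptophan-ketoglutarate (HTK), at 4 °C. HTK injures less than saline and performs best cold, whereas saline does similar harm at 4 and 15 °C. HTK has not been shown to beat leaving the kidney unflushed.

**3. How should the labels be assigned?**

They should follow measured injury, since support for this pattern is thin and varies between laboratories. Check creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis blind, giving most weight to days 3 to 5. Include shams and unflushed rats with the same vessel access and repair.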